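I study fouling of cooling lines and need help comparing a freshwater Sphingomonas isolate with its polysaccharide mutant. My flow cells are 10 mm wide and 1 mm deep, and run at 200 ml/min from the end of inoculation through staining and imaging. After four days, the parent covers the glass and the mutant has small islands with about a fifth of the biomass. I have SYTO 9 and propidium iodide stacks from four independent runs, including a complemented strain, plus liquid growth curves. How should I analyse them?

You can analyse these stacks directly. Sparse islands are doubtful when they have grown under a trickle, at around 1 mPa, because settled cells stay in view and make a poor adherer look better than it is. In that case, every channel needs the same faster flush before imaging.

Your flow rate settles that concern. Wall shear stress is approximately 6μQ/(wh²). With a viscosity of 0.001 Pa·s, a flow of 3.3 × 10⁻⁶ m³/s, a width of 0.01 m and a depth of 0.001 m, it comes to about 2 Pa. Your islands held on against that stress right through imaging, and cells merely resting on the glass would have been carried off. An extra flush is unnecessary.

1. Segment all stacks by the same thresholding rule, and include sampled fields that happen to be empty.
2. Calculate biomass as the volume stained by either dye divided by the imaged area. Report surface coverage as well, since the mutant grows in islands.
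3. Average the fields within each channel, then the channels for each strain within each run. Your sample size is four runs.
4. Divide mutant by parent biomass in each run. Calculate the mean and confidence interval of the log ratios, then convert them back to a fold difference.
5. Use the propidium iodide signal to report each strain's membrane-damaged fraction, and note any filamentous cells.
6. Check the growth curves for a general growth defect, and confirm that complementation restores surface biomass.

If the islands are largely viable and the controls behave, report that the mutant forms roughly fivefold less biofilm than its parent. Give the channel dimensions, flow and calculated shear with that result, because the size of the difference may depend on the conditions of growth.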